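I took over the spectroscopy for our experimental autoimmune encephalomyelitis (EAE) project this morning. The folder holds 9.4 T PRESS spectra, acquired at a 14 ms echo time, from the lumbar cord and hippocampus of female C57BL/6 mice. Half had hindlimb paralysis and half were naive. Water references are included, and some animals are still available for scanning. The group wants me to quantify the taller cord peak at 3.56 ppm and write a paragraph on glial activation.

Before fitting anything, I must put glycine in the basis beside myo-inositol, with both simulated for our PRESS timings. Glycine is a plentiful transmitter in lumbar grey matter and appears to supply most of this peak. Cord lines are too broad for me to split the two by eye or by area, and a brain basis lacking glycine could hand its signal to myo-inositol. I will run the fit to 4.2 ppm to capture myo-inositol's resonance at 4.06 ppm.

Next I will decide which scans deserve fitting. Our echo time is right, but I need to see that every voxel sits comparably in grey matter, because the tissue mix alters glycine content. Anything with a water line wider than about 28 Hz goes out.

Then I will deliberately drop glycine and inspect what is left over between 3.45 and 3.65 ppm. Only the cord fits should suffer clearly, with the hippocampus serving as my control.

My cutoff for Cramér-Rao bounds will be about 15%, and I will tabulate the passing mice by group and metabolite. Myo-inositol may well be the one I cannot measure. In that case I will write "undetermined", since it could still have risen.

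I should also book phantom scans and a few animal scans at about 30 ms, where coupling suppresses myo-inositol but a weakened glycine singlet survives. Before comparing any ratios, I will make sure that creatine relative to water holds steady between groups.

If all this supports a glycine increase, my paragraph will describe altered amino acid metabolism during neuroinflammation. I will credit myo-inositol only if its other resonances climb too. The evidence behind this reading is limited, and our naive controls cannot exclude an adjuvant effect. Gliosis does happen in EAE, but to claim it in these mice I need to request astrocyte and microglial stains.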